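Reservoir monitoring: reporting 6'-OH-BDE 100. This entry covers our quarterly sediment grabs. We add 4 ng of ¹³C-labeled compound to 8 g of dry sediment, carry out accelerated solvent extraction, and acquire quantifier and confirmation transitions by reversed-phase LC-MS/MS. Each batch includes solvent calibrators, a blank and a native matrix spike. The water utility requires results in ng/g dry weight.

Add the parent peak and its slightly earlier product together in each channel before taking the ratio. Native and label both form this unidentified OH-pentaBDE, particularly during extraction, so parent-only integration understates recovery and risks false negatives.

1. Measure the product's offset by comparing the extracted spike with a calibrator, since calibrators alone understate conversion.
2. Locate the labeled pair in every injection, because matrix moves retention times.
3. Keep only native peaks that match those positions and show the confirmation transition, as other isomers share these transitions. Flag detections lacking the parent.
4. Calculate R = summed native areas/summed labeled areas throughout the batch, so calibration and samples are comparable.
5. Fit R against the native/labeled concentration ratio, giving slope a and intercept b. For our amounts, C = 0.5 × (R − b)/a ng/g.
6. Compare the product's share between channels, because disagreement suggests unequal conversion, an impure standard or a coeluting isomer.
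7. Report spike and label recoveries from summed areas. Equal response is unproven, and concentrations may still be roughly twofold low.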